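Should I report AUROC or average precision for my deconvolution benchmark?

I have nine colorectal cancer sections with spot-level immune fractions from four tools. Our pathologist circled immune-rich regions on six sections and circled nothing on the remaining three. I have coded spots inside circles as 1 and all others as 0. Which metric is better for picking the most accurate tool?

Your three sections without circles have become entirely negative, although nobody verified their spots. Pathologists can overlook whole infiltrates on any section, and both metrics would penalize a tool for finding them. Check the zeros first. Pool every tool's high-scoring uncircled spots from all nine sections, then add equally many random spots and some circled ones. Ask a second pathologist to grade the shuffled crops, with groups and predictions hidden. If candidates grade above random spots and like circled ones, suspect your labels. If they resemble random spots, suspect the tools.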